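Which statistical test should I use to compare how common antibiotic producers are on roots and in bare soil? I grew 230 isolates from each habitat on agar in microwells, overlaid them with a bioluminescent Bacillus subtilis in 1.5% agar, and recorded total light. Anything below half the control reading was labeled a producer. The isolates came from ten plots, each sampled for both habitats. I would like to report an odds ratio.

The 1.5% agar overlay is what stands out, because it puts your producer labels in doubt. Antibiotics that move poorly through agar can leave a bright ring of living reporter, which gets included in the total. Meanwhile, your halfway cutoff admits ordinary competitors. A habitat difference could therefore reflect diffusion or growth rate, and simply tightening the cutoff would lose producers with rings.

Repeat the screen in triplicate with the reporter in broth, using 100 µL per well at 5 × 10^5 CFU/mL. After 24 and 48 hours in a humid 30°C incubator, score a well positive only if its light is at most the reporter-free blank mean plus four blank standard deviations. The benefit of broth varies by reporter and is not established for yours, so include known nonproducers and a hydrophobic-antibiotic producer, and image an overlay plate for rings.

Confirm the positives independently. Then fit a logistic regression of confirmed status on habitat, accounting for plot, and exponentiate the habitat coefficient. That odds ratio describes detectable activity against this reporter, since weak producers will escape the screen.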